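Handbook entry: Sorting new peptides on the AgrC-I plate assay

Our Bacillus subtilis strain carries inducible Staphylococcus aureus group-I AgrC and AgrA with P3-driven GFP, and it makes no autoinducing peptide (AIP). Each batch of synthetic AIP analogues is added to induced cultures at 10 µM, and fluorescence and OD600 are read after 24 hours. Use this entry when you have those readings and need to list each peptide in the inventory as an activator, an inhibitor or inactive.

Some peptides that inhibit agr in S. aureus activate this strain when added alone. AIP-III gives roughly 70% of the AIP-I response, so a bright well cannot settle the label.

1. Measure F, blank-corrected fluorescence per OD600, for uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. Basal AgrA activity can leave only a twofold window.
2. If background is high, check an AgrA-only strain to locate its source. Titrate the inducer, rechecking growth and inhibitor responses.
3. Run AIP-II, AIP-III and other known inhibitors alone to learn which activate. Use AIP-II as the specificity control.
4. Score each candidate alone as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle). Keep negative values, which may indicate inverse agonism.
5. Test every candidate against AIP-I, especially apparent activators. One that raises signal alone but lowers it in competition is a partial agonist here and may inhibit natively.
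6. Rank by dose–response curves, because single doses hide differences.
7. Confirm important labels in an S. aureus reporter. Most peptides keep their direction, but neither direction nor size is guaranteed to transfer.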